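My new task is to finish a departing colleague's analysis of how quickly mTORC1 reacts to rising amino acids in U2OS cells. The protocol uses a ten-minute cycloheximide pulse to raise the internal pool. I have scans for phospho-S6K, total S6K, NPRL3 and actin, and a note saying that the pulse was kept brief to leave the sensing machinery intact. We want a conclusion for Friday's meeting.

The blot shows NPRL3, but the GATOR1 subunit I need to see is NPRL2. NPRL3 is stable, so it says nothing about whether its partner survived. Taking the approximate 15-minute half-life of overexpressed, tagged NPRL2, I get 2^(−10/15), or 63% remaining. Even this pulse might remove over a third of an mTORC1 inhibitor, so I cannot put the signal down to amino acids alone.

For Friday, the most useful thing is a drug-free repeat. I'll deprive cells of amino acids for 50 minutes, replenish them to normal medium levels with glutamine included, and lyse at 10 minutes. Starved, mock-treated wells with matching glucose and dialyzed serum will provide my phospho-T389/total S6K baseline.

Keeping the pulse would take more work. I don't know whether native NPRL2 is as fragile, or whether its decline actually causes activation. I'd tag the endogenous gene and measure the protein, free amino acids and phosphorylation after 0, 5, 10, 15 and 30 minutes of drug or vehicle. I'd need both increases to come before NPRL2 slips, and even that wouldn't exclude loss of REDD1.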